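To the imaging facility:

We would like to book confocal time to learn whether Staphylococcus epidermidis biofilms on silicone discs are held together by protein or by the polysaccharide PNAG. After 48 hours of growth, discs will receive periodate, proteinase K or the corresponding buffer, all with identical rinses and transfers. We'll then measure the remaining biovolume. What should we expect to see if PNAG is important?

Thanks for the outline. The usual concern with discs is that handling knocks biofilm off, but your identically rinsed buffer discs account for that.

What the design leaves open is whether a successful reaction must produce a visible loss. Scaffolding can be extensively modified and keep its shape, provided that little of it is actually severed. An image of what remains cannot distinguish that from scaffolding that was never needed.

For you, this means that important PNAG could give either a stripped disc or a nearly normal one after periodate. In microtiter plates, some PNAG-dependent biofilms of this species persist, probably because the reagent opens sugar rings without breaking the chain. Other labs see no such persistence, and on silicone it is only our suspicion. If it occurs while proteinase K clears the disc, your images would make a persuasive but false case for a protein-only matrix.

Please don't take survival in periodate as evidence that PNAG is unnecessary, even beside a responsive control strain. Add discs treated with dispersin B, which hydrolyses PNAG, and others with its buffer. Start from the plate conditions of 20 µg/ml for 30 minutes at 30°C, and include a known PNAG-dependent biofilm to confirm that these suit your discs. If periodate is missing the polymer, biovolume should fall with dispersin B while holding up in periodate. A fall with each enzyme means that the biofilm needs both PNAG and protein.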